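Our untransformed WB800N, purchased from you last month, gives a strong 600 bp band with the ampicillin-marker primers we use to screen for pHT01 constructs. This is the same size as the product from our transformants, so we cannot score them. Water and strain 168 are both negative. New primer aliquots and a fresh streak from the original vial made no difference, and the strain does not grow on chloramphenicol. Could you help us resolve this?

This band is expected and does not indicate a faulty culture. WB800N carries a pBR322-derived plasmid integrated at ispA, which the usual genotype omits. It includes the ampicillin marker (bla), the ColE1 origin, part of tetA and a chloramphenicol marker (cat) disrupted by neo, so the strain is bla-positive but chloramphenicol-sensitive.

To score your transformants:

- Restreak on 5 µg/mL chloramphenicol to remove leftover transforming DNA.
- Pair a pHT01 primer with an insert primer, or use primers flanking the cloning site. Avoid bla, ColE1 and cat primers.
- Confirm free plasmid, because pHT01 can integrate through the shared sequences and still pass PCR. Miniprep after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C), then run uncut and digested DNA.
- Include purified construct and untransformed WB800N as controls.

If miniprep yields are too low, recover the plasmid into E. coli and digest several isolates, although rare excised circles can also transform. A host without vector remnants, such as KO7, avoids both the background band and this integration risk. If results remain ambiguous, you are welcome to send them to us with your lot number.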